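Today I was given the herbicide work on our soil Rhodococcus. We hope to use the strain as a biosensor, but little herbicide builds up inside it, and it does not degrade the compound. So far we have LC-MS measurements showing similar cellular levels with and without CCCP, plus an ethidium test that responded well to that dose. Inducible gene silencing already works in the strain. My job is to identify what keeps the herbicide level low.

My first thought was an ATP-powered exporter, but that does not follow. Ethidium's response cannot certify that CCCP would reveal herbicide export, even through a proton-driven pump. The precedent is narrow, just one mycobacterial drug and transporter pairing, so I need to test our strain directly.

I need candidates from several families, each silenced for 18–24 hours, and a non-targeting guide. Because silencing a membrane protein might simply damage the envelope, I also need half of each culture fixed, using 4% paraformaldehyde for one hour. In companion samples fixed at 2%, ethidium should stop responding to CCCP yet still reveal a known wall defect.

After herbicide exposure and two cold washes, I'll compute A = pellet signal / (initial medium signal × optical density) from signals normalized to an internal standard. Live and fixed halves each get their own ratio of silenced to unsilenced A. A reproducible increase confined to live cells favors export, whereas one that survives fixation favors a permeability defect.

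Before naming a pump, I want a guide-resistant copy to bring herbicide levels down, and an equally expressed inactive copy to fail.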